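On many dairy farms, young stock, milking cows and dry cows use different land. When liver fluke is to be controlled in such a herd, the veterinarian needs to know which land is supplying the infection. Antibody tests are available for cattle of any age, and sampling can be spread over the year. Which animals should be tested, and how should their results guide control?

The usual approach is to test the oldest cows and blame their present pasture, but their infections may be years old. Even permanently housed cows can remain positive long after grazing as heifers, probably because untreated flukes survive. Antibody levels and faecal tests alone cannot date these infections.

Start instead with each age group's grazing and treatment history, including rearing and dry periods. Before turnout, identify seronegative, untreated heifers and cows, making sure that some will use any dry-cow pasture. Sample them again about four weeks after housing, which gives antibodies time to appear.

Newly positive heifers point to land grazed since their last negative test. Newly positive cows show adult transmission, and implicate the milking pasture when dry-period grazing, fresh forage and other exposures are ruled out. Cows that all stay negative indicate low risk for that season, though a small group may miss occasional infection.

If only heifers seroconvert, try focusing treatment and grazing changes on them while continuing to monitor negative cows. If cows seroconvert as well, extend control to them and their grazing.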